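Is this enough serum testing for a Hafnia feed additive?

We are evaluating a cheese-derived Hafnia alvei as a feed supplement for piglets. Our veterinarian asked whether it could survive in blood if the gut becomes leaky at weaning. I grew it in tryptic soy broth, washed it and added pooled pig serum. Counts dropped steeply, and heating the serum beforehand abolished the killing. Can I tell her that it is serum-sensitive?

So far, that holds only for cells from rich broth. Hafnia's relative E. coli can die in serum after rich medium yet multiply after minimal medium, and limited mouse evidence suggests gut cells resemble the latter. Check whether your strain does likewise. Grow it in parallel in broth and M9 with 0.4% glucose, adding only essential supplements. Match growth phase, wash, assay immediately and use the higher final-to-starting CFU ratio in normal serum. Ideally, confirm with uncultured fecal bacteria from animals colonized only with your strain.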